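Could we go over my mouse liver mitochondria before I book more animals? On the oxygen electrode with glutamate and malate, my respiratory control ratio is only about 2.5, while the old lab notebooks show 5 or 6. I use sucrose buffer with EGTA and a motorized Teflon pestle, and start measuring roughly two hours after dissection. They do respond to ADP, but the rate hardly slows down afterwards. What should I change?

My best bet is that your mitochondria are partly uncoupled, since a rate that stays high after ADP points to a fast state 4. The usual culprit in liver is free fatty acids, so add 0.5% fatty acid free BSA to the isolation buffer and 0.1% to the assay medium. Two hours is normally fine if they spend the wait as a concentrated stock on ice, around 50 mg/mL.

Next I'd suspect rough or warm homogenization. Chill the liver immediately, rinse out the blood, and use three or four passes at about 500 rpm with a loose pestle. Clear at 700 × g and pellet at 7,000 × g, ten minutes each. Wipe fat off the tube walls, discard the pale fluffy layer, wash twice and resuspend gently. This also removes broken mitochondria, whose ATPase keeps regenerating ADP and prevents a return to state 4.

The third possibility is detergent or uncoupler residue. Keep the homogenizer away from detergent, and rinse the chamber and stopper with ethanol, then plenty of water. Make fresh buffers and check their pH at working temperature.

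One mouse should distinguish these. Split the liver, prepare it with and without BSA, and measure promptly at 0.5 to 1 mg/mL with 5 mM phosphate present. Add about 150 µM ADP, since a millimolar dose won't run out before the oxygen does. Check that against the old notebooks today, as it could explain everything. Once the ADP should be spent, add oligomycin. A sharp fall means ATP recycling or leftover ADP, while a persistently high rate means a leak, and rescue by BSA implicates fatty acids. In a separate run, add 10 µM cytochrome c during state 3. A rise above roughly 15% indicates outer membrane damage.

If both halves stay below 4, run a colleague's buffers and homogenizer alongside yours, ideally on fresh surplus liver, before booking more animals.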